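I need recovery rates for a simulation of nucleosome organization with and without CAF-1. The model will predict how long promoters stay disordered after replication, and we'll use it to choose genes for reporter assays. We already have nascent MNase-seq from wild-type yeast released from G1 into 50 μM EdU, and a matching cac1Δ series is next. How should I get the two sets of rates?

Collect both series with a different label before fitting anything. In cac1Δ, that EdU exposure can provoke checkpoint signalling and cripple S phase, so your rates could encode label stress and select the wrong genes.

Grow both strains uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during G1 arrest, and release without EdU. Resolve DNA from each timed MNase digest in CsCl, then sequence replicated heavy-light and unreplicated heavy-heavy fractions. Fit their convergence against DNA age, calculated as the one-sided distance from isolated origins containing half the heavy-light reads, divided by 1.6 kb/min. Recovery within about five minutes remains unresolved.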